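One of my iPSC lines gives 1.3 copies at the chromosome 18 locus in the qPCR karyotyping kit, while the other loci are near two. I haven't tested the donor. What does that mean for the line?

It may well mean that much of the culture has lost one copy of that part of chromosome 18. Loss of 18q is a recognised recurrent change in pluripotent cells, and 1.3 would fit a deletion in roughly 70% of them. That estimate is loose, though, and one qPCR can't reliably separate it from a loss in every cell. Treat the line as suspect, and hold off on banking or important experiments.

First, repeat the assay on fresh DNA with the kit's normal control, at matched input, and check that the replicates agree within about 0.2 to 0.3 cycles. Your result represents a shift of only about 0.6 cycles, so a poor well or poor DNA could produce it. In the same run, include the earliest passage you have, a sibling clone and the donor's DNA or parental cells if available.

If the donor is normal and the line stays low, the change arose during reprogramming or culture, or came from a rare starting cell. A value that falls with passage points to an abnormal clone taking over. If the donor is also low, it is probably an inherited copy number variant or a variant under a primer or probe, and the line may be perfectly usable. Without donor material, the same low value in all sibling clones suggests that explanation too.

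Confirm a reproducible result with a SNP array, which will show whether there is a deletion, its size and roughly how mosaic it is. A normal array would point to an assay problem. G-banding can miss losses below about 5 to 10 Mb.

If it is an acquired loss, thaw an earlier vial that tests normal or switch clones, because these cells can have a growth advantage and altered differentiation. For an irreplaceable mosaic line, subclone and screen. Then retest about every ten passages, and check which of your existing experiments used the affected cells.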